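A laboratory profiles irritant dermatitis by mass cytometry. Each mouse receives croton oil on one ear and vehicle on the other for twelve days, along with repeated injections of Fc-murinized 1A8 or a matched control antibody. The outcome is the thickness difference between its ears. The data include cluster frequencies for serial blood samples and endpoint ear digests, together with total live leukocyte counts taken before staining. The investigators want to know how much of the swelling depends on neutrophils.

The usual approach confirms that the neutrophil cluster has vanished and the others remain, then credits any thickness change to neutrophils. Its flaw is that a remaining cluster may have expanded, as monocytes can under murinized 1A8.

As a simple illustration, let swelling be S = b + aN + cM, where N and M count tissue neutrophils and monocytes. Treatment then gives ΔS = aΔN + cΔM. With c unknown, ΔS isolates the neutrophil term only when ΔM is near zero. Otherwise, the second term could cancel the first or create a difference alone. Subtracting the vehicle ear does not remove it, because monocytes preferentially enter inflamed skin.

Frequencies cannot supply ΔM. Among T leukocytes, the monocyte share is M/T. Removing a fraction f makes it M/[T(1−f)], so losing half the leukocytes doubles the share without adding a cell. The procedure follows from these two facts.

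1. Define populations among live CD45+ CD11b+ events without Ly6G, which injected antibody blocks. Neutrophils are Ly6C-intermediate, lack Siglec-F and, in blood, lack CD115. Monocytes are CD115-positive in blood and Ly6C-high in skin.
2. Multiply each population's fraction of live leukocytes by the prestaining total per microliter or per ear.
3. Do this for baseline blood, blood drawn 24 hours after and immediately before doses, and endpoint ears.
4. Divide depleted by control means, comparing inflamed ears with inflamed ears, and attach confidence intervals.
5. Require persistently low neutrophils and monocyte ratios convincingly near one, judged against control variability.
6. If monocytes rise, rerun with rat 1A8 and its own isotype, verifying both populations again. Should this less efficient antibody fail, apply the same checks to genetic neutropenia.

Agreement between regimens that both substantially reduce ear neutrophils supports the shared conclusion. An effect with rat antibody alone suggests cancellation by monocytes. An effect with murinized antibody alone could come from either term. Evidence on the size of ΔM is thin, and c may be zero, so use measured counts and a repeat instead of a numerical correction.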